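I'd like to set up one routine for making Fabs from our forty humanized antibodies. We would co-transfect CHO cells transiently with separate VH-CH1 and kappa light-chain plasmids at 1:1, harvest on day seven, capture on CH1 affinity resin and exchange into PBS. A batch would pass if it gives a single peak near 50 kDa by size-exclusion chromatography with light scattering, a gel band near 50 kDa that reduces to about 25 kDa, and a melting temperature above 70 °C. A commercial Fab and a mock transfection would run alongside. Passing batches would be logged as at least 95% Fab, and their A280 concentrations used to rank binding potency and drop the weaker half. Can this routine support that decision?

I need the A280 to represent correctly paired Fab, since any other protein counted in it will make an antibody look weaker. Sequence-specific extinction coefficients are routine, size exclusion will reveal aggregates and free chains, and the mock covers host proteins that bind the resin.

Light-chain dimers are the obvious impostor, since they are readily secreted and weigh about the same as Fab. But they lack CH1, so they should wash through this resin.

What the resin selects is CH1, though, and that doesn't establish that a light chain is attached. A VH-CH1 homodimer could be captured too. It would weigh about 50 kDa and, if disulfide-linked, reduce to about 25 kDa. The two Fab chains often run too close together for me to judge their ratio on a gel. Melting above 70 °C doesn't identify the chains either, because a dimer might be stable, and a mixture could pass on the transition of its real Fab. So none of my criteria reliably separates heavy-light from heavy-heavy.

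Can I count on the cells to exclude it? Unpaired CH1 is normally held in the ER by BiP, so I expect many batches to be fine. But retention can be leaky and depend on the variable domain, and I have forty different antibodies being overexpressed. A 1:1 plasmid ratio doesn't guarantee equal chain production, so a poorly made light chain could leave heavy fragment in excess. Neither the commercial Fab nor the mock would reveal that.

Would it change the ranking? A homodimer lacks the proper binding site but still absorbs at 280 nm. A batch that was half dimer would look roughly twofold weaker, enough to push a good antibody below a median cutoff. I don't know that any batch will be like that, but the error would vary by antibody, and I would discard the affected ones without noticing.

As written, then, the routine can't justify the 95% label or the cut. I would keep the production steps and add nonreducing intact LC-MS for every batch, since the sequences predict distinct masses for Fab and each homodimer. Any batch showing heavy-chain dimer would get a second capture on kappa affinity resin and a fresh A280 before being logged and ranked.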